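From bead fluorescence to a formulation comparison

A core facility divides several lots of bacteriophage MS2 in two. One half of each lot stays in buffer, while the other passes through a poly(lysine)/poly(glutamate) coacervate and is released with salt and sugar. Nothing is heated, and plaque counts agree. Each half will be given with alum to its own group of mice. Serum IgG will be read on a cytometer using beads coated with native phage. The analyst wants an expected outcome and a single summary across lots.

Begin with what generates each signal. A plaque requires a particle able to infect. Bead fluorescence requires antibodies, whose production depends on exposed epitopes and adjuvant action. Equal plaque counts therefore do not imply equal IgG.

Release frees the phage but does not remove the polypeptides. These may cover epitopes without blocking infection, or compete for alum. Predict lower IgG from the coacervate halves, despite the adjuvant reputation of polycations. This direction rests on limited evidence, and its size for MS2 must be measured.

To derive the design, let A, B, C and D be mean log titers for phage in buffer, phage in release solution, phage in release solution with polypeptides, and coacervate-derived phage. Then

D − A = (B − A) + (C − B) + (D − C).

The terms estimate vehicle, polypeptide and encapsulation effects. Pairing cancels shared lot quality but leaves all three. Thus, pilot all four unheated groups at equal antigen and alum doses, with a polypeptide-only control. Where feasible, repeat without alum, since a surviving deficit argues against a purely alum-based cause.

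Each possible cause also implies a bench check. Incomplete dissolution leaves droplets, so inspect samples microscopically at injection concentration and assay antigen in both phases. Masking reduces recognition, so compare antibody binding in solution at equal capsid concentration. Competition reduces adsorption, so pellet the alum and calculate 1 − (supernatant antigen / total antigen), with an alum-free blank to reveal droplet sedimentation.

For the summary, read serial serum dilutions and interpolate each titer at a fixed fluorescence threshold. Using natural logarithms, calculate D − A within each of k lots. If these differences have mean m and standard deviation s, the geometric mean ratio is exp(m), with interval exp(m ± t × s/√k), where t is the critical value for k − 1 degrees of freedom.

Claim preservation only when the lower limit exceeds a predefined margin. Otherwise, polymer removal or more readily dissociating chains are untested options that require another antibody measurement.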